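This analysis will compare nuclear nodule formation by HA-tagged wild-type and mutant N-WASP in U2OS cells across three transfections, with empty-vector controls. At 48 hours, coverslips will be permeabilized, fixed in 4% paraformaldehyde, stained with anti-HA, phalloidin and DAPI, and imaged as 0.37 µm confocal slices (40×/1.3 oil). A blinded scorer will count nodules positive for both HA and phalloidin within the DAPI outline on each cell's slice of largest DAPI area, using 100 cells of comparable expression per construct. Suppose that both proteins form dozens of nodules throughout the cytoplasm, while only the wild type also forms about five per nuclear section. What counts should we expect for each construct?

Scoring objects inside a DAPI outline works best on smooth, convex nuclei that are much thicker than the optical section, since it assumes that everything within the outline is nucleoplasm. U2OS nuclei are flattened and sometimes grooved, so both properties deserve a check.

A cytoplasmic nodule lodged in an envelope groove could be scored as nuclear. To erase the difference, however, grooves would have to deliver several nodules into one particular slice of a typical mutant cell. Dozens of nodules are spread through the whole cytoplasm, and the grooves crossing that slice hold very little of its volume. As a rough estimate, fifty nodules and a generous 1% share would give half a false count per cell. Reaching five would require strong accumulation in grooves, which the stated distribution does not suggest.

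Fluorescence from nodules above or below the nucleus could also enter the slice. A spread U2OS nucleus is roughly 3 to 6 µm thick, whereas a 1.3 NA objective with a pinhole near one Airy unit gives an optical section of roughly 0.7 to 1 µm. The widest slice will usually lie within the body of the nucleus and exclude most of this light. A bright nodule beneath an unusually flat nucleus may occasionally intrude, but this would affect both constructs similarly.

The expected counts are therefore about five nodules per nuclear section for wild type and close to zero for the mutant, with most mutant cells scoring none and some scoring one or occasionally two. Empty-vector cells should give essentially no double-positive nodules. Across 100 cells, that means roughly 500 for wild type against a few tens or fewer for the mutant, a difference the planned analysis should readily resolve.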